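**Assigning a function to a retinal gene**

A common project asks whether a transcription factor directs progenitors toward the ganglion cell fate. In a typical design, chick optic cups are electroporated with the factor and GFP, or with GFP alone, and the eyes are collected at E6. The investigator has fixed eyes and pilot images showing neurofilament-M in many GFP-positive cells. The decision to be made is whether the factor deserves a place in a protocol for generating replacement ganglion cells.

That decision requires separating ganglion cell production from neuron production in general. Neurofilament-M cannot do so, because amacrine, horizontal, bipolar and photoreceptor precursors all express it briefly. RA4 shares this fault and misses most ganglion cell bodies by E6. Nor does a migratory profile or vitreal location establish identity, as amacrine and horizontal precursors travel the same way.

1. Compare embryos of the same Hamburger–Hamilton stage. Labeling changes considerably across E6, which covers stages 27–31.
2. Take 10 µm sections at a fixed distance within 50–600 µm of the optic nerve head, because the center matures first.
3. Label with mouse anti-Islet1, starting at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 may replace Islet1 if used throughout.
4. In thin confocal planes through the whole retinal thickness, identify GFP-positive cells that express Islet1 and lack Prox1.
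5. Discard those expressing choline acetyltransferase, or cross-check with Brn3a. The first cholinergic amacrine cells otherwise qualify, although their share is unmeasured and may be small.
6. Divide the remainder by all GFP-positive cells for each embryo.
7. Verify in both groups that Islet1 largely coincides with Hu C/D and does not overlap with AP2α. Neither check replaces step 5. To pair mouse antibodies, develop Islet1 at about 1:5,000 with tyramide, then stain conventionally for the second antigen. Confirm that the ordinary secondary cannot detect the diluted Islet1 antibody.

A rise in neurofilament-M alone does not justify adopting the factor. A fate effect is more plausible when ganglion cells increase out of proportion to other neurons. These counts remain estimates, supported by colocalization rather than lineage tracing. For follow-up from E7, validate a marker such as Brn3a, since Islet1 and Hu C/D then label other classes more widely.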